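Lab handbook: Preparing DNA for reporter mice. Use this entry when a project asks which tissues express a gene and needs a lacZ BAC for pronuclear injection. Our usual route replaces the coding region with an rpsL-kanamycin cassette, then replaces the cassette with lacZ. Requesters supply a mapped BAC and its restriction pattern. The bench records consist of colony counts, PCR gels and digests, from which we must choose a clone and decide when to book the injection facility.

Every colony on a kanamycin plate has had to grow with whatever DNA it acquired, so these records reflect stability as well as recombination. Cassette direction can decide whether the intended intermediate survives, despite its having its own promoter and being discarded later.

1. Look for a locus precedent before designing primers. For human transthyretin, point the cassette against the gene, because the aligned version may be unrecoverable.
2. Without a precedent, make both directions by trading the cassette-binding ends of the two primers. If only one is affordable, choose the reverse, remembering that this default rests on one locus.
3. Test both junctions by direction-specific PCR and digest the positives, because resistance alone does not establish structure.
4. If controls work but correct clones are missing or unstable, flip the cassette. Repeating the design may reproduce the failure.
5. Move verified DNA into a fresh streptomycin-resistant host to shed unmodified copies. Require an unchanged digest and streptomycin sensitivity after regrowth.
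6. Restore recombineering and introduce lacZ in the gene's direction so that the gene's promoter drives it. Retransform, digest and sequence before booking injections.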